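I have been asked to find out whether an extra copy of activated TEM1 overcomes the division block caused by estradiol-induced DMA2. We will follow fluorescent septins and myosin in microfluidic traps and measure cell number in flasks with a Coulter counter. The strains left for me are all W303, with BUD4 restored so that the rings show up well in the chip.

If my counts stay flat, I could blame Tem1 for something that depends on the restoration. With full-length Bud4, activated Tem1 can clear septins without producing timely separation, whereas W303's own truncation lets division finish. Changing instruments does not remove that difference.

I need eight strains, covering neither construct, each alone and both together, with restored and native BUD4. A deletion cannot stand in, since it promotes clearance itself. After checking that estradiol induction blocks division in both sets, I will record clearance, constriction, cell number increase and colony growth separately for each allele.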